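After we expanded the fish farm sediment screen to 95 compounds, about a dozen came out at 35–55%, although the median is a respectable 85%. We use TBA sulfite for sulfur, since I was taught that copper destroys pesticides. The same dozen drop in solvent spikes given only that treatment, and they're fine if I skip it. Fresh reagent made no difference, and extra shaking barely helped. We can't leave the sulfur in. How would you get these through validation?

I would try coarse copper granules in place of the sulfite. The warning you were taught concerns fine powder. Well-rinsed granules are much gentler, even on heptachlor, malathion and diazinon, probably because they expose less surface.

Activate high-purity 10 to 40 mesh granules with concentrated hydrochloric acid, then rinse three times each with ultrapure water, methanol and dichloromethane. Add half a teaspoon at a time until fresh copper stays bright, refrigerate overnight, and add more if it darkens. Your dozen may not all benefit, so first check all 95 in triplicate solvent spikes, with a treated blank.

With sulfite, my best bet is that the dozen are being discarded in the aqueous isopropanol layer, since more shaking cannot improve an equilibrium partition but should worsen degradation. Check whether they are among your most polar compounds.

If you still need sulfite, run triplicate solvent spikes through the normal treatment, a version with water replacing the reagent, and one with ten times the contact time. Back-extract each aqueous layer and analyze that separately. The results separate two causes:

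1. If the water control is also low, or the missing material turns up in the back-extract, it is partitioning. Dilute the aqueous phase with 5 to 10 mL of 10% sodium chloride, extract twice more with fresh solvent, then combine and dry. Dichloromethane recovers polar compounds much better than hexane, but forms the bottom layer. Add a keeper and exchange solvent without going dry.

2. If losses need the reagent, grow with time and cannot be back-extracted, it is reaction with sulfite or its alkalinity. Endrin aldehyde is a known casualty, and captan and folpet are plausible ones. Shorter contact may help, but I would change the cleanup for these.

If neither treatment suits everything, split the extract between them or use gel permeation chromatography, which removes sulfur without reacting with anything. Calibrate the collection window with sulfur and your full mix, since sulfur elutes just after most pesticides.

Real extracts may behave differently, so validate in sulfur-rich sediment, with at least five replicates at both the quantification limit and a higher level. Assess each compound individually and confirm the sulfur peak (m/z 64 and 256) is gone. For any that stay low, add labeled analogues before extraction or use procedural calibration. Some schemes accept consistent low recovery with correction, typically at an RSD of 20% or less, so check yours before redeveloping further.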